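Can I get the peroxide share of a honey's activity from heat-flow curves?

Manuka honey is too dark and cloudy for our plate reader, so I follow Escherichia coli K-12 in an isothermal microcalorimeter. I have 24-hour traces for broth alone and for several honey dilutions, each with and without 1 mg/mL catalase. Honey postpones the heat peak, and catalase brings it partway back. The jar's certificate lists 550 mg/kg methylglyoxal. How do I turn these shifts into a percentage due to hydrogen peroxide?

Most people would divide the time catalase recovers by the total delay. That can overstate peroxide, because catalase can also shorten the delay caused by methylglyoxal (MGO) alone. This happens in the culture, so a calorimeter inherits the problem, and your broth controls cannot reveal it.

Make artificial honey with 550 mg/kg MGO and run it at the same dilutions, with and without catalase. Keep your 24-hour runs, since sub-inhibitory manuka mainly lengthens lag. Time each trace at a fixed threshold, such as 10% of the untreated peak heat flow, leaving out any that never cross. Subtract the time for broth with the same catalase treatment to get the delay, D.

At each dilution, calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase). Report a share roughly between (P − R)/D(honey) and P/D(honey). Unless P exceeds R beyond replicate error, you have not shown a peroxide contribution.

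Evidence for this rescue is limited and the adjustment is unvalidated, so also measure peroxide production directly in your diluted honey.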